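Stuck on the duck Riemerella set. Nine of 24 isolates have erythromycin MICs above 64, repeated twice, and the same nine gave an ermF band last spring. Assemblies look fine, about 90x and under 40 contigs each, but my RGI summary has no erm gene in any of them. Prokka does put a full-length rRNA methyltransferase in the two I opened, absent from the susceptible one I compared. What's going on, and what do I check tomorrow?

Most likely ermF is there and RGI is filtering it out. It reports only Perfect and Strict hits by default, so a variant scoring below CARD's cutoff disappears.

Tomorrow, BLASTP the Prokka protein against ErmF. High identity over the full length confirms it and excludes the related housekeeping methyltransferase KsgA (RsmA). Then rerun rgi main with --include_loose and compare Best_Hit_Bitscore with Pass_Bitscore in the individual output files. If ErmF is already Strict, your summary step lost it. If it is absent altogether, reload the CARD database.

Run AMRFinderPlus or tblastn across all 24, expecting nine positives and 15 negatives, and report identity and coverage. If a resistant isolate still comes up empty, map its reads to ermF, since repeated copies or flanking insertion sequences can break the assembly there.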